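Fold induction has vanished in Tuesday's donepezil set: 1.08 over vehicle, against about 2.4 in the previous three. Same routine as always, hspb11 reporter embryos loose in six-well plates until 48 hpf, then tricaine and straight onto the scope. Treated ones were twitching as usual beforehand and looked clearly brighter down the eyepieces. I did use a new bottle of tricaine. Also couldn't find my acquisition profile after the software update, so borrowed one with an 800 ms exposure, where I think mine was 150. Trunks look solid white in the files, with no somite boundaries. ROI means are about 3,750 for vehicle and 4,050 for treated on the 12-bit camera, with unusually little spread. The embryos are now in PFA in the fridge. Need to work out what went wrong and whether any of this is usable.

The 800 ms exposure almost certainly saturated your images. A 12-bit camera tops out at 4,095, so both groups hit the ceiling, flattening the ratio and spread. The twitching and brightness by eye suggest that induction worked and the tricaine is fine.

Clipped values can't be recovered, so exclude those measurements. The embryos may still be usable, because GFP often survives PFA.

1. Wash them out of fixative today, three times for five to ten minutes in PBS, and keep them cold and dark. Avoid methanol, which quenches GFP.
2. Recover your exposure, gain and binning from an earlier file's metadata, and match the illumination.
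3. Start near 150 ms and adjust until the brightest treated trunks peak around 3,000 counts.
4. Image both groups in one session with identical settings. Subtract background, ideally using similarly fixed nontransgenic embryos, since PFA adds autofluorescence.

Fixation can change the ratio, so report this as supporting evidence, separate from your three live sets. If the signal is too weak, or you need a fourth comparable replicate, repeat with a fresh clutch.

Export your rebuilt profile somewhere safe from updates, and start each session by checking the histogram on a bright treated embryo.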